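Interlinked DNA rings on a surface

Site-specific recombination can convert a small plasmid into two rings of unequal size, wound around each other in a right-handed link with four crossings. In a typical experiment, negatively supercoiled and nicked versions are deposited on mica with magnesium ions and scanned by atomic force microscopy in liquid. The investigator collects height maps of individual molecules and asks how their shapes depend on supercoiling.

Experience with free plasmids suggests that the supercoiled version will be more compact. Two effects can reverse this order.

First, adsorption redistributes the linking deficit. Although ΔLk = ΔTw + Wr stays fixed in a closed ring, writhe can become twist, and most plectonemic crossings disappear. Second, right-handed interlinking induces positive writhe in the larger ring. When nicked, that ring easily forms a loop with the smaller ring around it, gathering the crossings together. Negative supercoiling resists the loop and keeps the molecule open.

Begin, therefore, by imaging unlinked plasmids, both nicked and supercoiled, in the experimental buffer. Where few plectonemes survive, predict more clustering among nicked catenanes. Next, sort all catenanes into open, taut, bow-tie, clustered and unclassified forms by counting crossing regions and their branches. Compare these proportions, and only then select molecules with separated crossings for topological tracing.

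This explanation is plausible but lacks independent confirmation. Left-handed links, much larger rings and more adhesive surfaces each require their own comparison of known samples.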